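Plant geneticists track RNA movement between cells by making veins produce an RNA that bleaches the surrounding leaf. Mutants with real movement defects can still bleach, probably because the RNA also travels in sap and through a less affected class of channels.

Mycologists ask whether a fungicide acts through a sensor protein by deleting the sensor and measuring a stress response. At very high doses the mutant still responds, by an unknown route, so the sensor seems less important than it is at low doses.

Both readouts register that something happened without revealing how, so a substitute route makes the damaged one seem minor.

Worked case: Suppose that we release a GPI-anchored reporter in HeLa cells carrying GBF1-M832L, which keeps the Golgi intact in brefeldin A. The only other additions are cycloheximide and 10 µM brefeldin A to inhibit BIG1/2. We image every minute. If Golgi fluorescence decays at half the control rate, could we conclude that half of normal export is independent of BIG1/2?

We could not. Fading fluorescence, like bleaching or the stress response, is only an outcome, and BIG1/2 corresponds to the missing channels or sensor. The substitute here is known: microtubule-dependent tubules drain the Golgi, apparently without sorting. The calculation would mistake this drainage for normal export and understate the defect.

Lowering the dose, as the mycologist would, leaves this exit open. Instead, repeat both arms with 10 µM nocodazole, starting four hours before release. Expect controls to export, but inhibited cells to retain cargo for two hours. This establishes a role in microtubule-independent export, though not a share of normal traffic. With microtubules intact, also release VSVG, which normally travels separately, and look for tubules carrying both cargoes.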